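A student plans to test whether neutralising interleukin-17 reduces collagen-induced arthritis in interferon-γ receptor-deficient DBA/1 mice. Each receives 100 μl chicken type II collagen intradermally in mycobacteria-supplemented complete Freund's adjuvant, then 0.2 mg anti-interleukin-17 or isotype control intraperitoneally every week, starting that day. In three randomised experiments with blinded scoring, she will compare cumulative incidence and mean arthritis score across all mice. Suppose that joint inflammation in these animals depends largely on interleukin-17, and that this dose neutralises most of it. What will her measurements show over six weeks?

The anti-interleukin-17 group should show a much lower cumulative incidence and mean arthritis score in all three experiments. Most controls should develop arthritis, beginning roughly two to four weeks after immunisation and worsening thereafter. Treated mice should mostly stay healthy or develop late, mild disease.

Interferon-γ normally restrains the Th17 response and the myeloid expansion driven by mycobacterial adjuvant. Mice lacking its receptor therefore develop early, severe, neutrophil-rich arthritis. Weekly antibody from the day of immunisation covers both induction and joint attack, removing most of the signal on which that inflammation depends.

The mean score includes zeros from unaffected mice, so it could fall simply because fewer animals become ill. That would matter if she were claiming milder disease specifically among affected mice. Her question is whether treatment reduces arthritis overall, and a prevented case counts towards that. Including every mouse also preserves the randomised comparison. She can report the lower incidence and lower overall disease burden as evidence that neutralising interleukin-17 protects these animals.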